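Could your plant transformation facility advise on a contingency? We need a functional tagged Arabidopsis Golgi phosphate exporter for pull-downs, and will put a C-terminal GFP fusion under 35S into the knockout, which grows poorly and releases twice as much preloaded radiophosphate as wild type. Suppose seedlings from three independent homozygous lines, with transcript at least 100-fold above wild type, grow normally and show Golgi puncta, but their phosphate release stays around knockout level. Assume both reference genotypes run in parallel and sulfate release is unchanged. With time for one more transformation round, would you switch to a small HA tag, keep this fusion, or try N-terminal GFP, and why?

Normal growth in three independent lines is hard to get from a dead transporter, and the puncta suggest that much of the fusion reaches the right compartment. Only phosphate release looks unrescued. The parallel references rule out assay drift, unchanged sulfate release argues against generally leaky membranes, and three insertions make a position effect implausible.

GFP could be partly disabling the protein, leaving enough activity for growth but too little to normalize release. Yet if I spend the last round on 35S with HA, I can easily picture good expression, Golgi staining, healthy plants and exactly the same high release. What both constructs would share is at least a hundredfold excess of transcript for a protein that moves phosphate.

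That matters because release from a whole seedling need not fall steadily as transporter activity rises. Losing the protein evidently disturbs phosphate handling enough to increase it. A large excess could increase it by another route, either by redistributing phosphate into a readily released pool or by saturating Golgi retention and putting some active transporter in the plasma membrane. Bright puncta would not exclude a faint surface population, and either route would spare sulfate. The knockout and the overexpressors could therefore give similar numbers for different reasons. That takes some coincidence, and transcript is not protein, but with only a twofold effect the coincidence is modest, and it fits the restored growth.

Switching to HA addresses tag bulk, for which I have no separate evidence of harm. N-terminal GFP disturbs an untested end and could lose the targeting already achieved. Lowering expression addresses the one known abnormality and also benefits the pull-downs, since a heavily overproduced membrane protein tends to collect chaperones and spurious partners. Lower yield can usually be met with more tissue.

I would keep the C-terminal GFP fusion and use the last round to put it under its native promoter in the knockout, choosing lines with near wild-type expression. If release normalizes, use those for pull-downs. If it stays high, treat the fusion as only partly functional and its interactors as provisional.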